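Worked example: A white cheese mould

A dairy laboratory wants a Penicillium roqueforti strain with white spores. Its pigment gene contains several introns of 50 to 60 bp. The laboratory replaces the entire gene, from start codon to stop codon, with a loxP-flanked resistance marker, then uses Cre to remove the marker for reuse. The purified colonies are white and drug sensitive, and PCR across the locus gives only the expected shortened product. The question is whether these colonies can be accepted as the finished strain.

They can be accepted. The position of a residual loxP matters when excision must restore a gene. In that case, a scar in a short intron may impair function despite preserved splice signals, and a site just upstream of the start codon is preferable. Findings on this vary among laboratories, so restored strains should be checked against wild type. Here, however, the whole gene is gone, introns included, and nothing is meant to recover. Sequence the junction as usual, stock the strain and reuse the marker.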